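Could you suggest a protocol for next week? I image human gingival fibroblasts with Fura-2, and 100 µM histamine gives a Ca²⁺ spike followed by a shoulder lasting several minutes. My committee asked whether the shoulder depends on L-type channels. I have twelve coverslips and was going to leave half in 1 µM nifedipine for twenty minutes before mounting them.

Add the drug on the microscope, with the camera running. Some fibroblasts respond to nifedipine itself with a Ca²⁺ rise, which can elevate your baseline or drain stores and so imitate block. Support for this is limited, and yours may not do it, so check.

Begin by exchanging NaCl for KCl to reach 50 mM, followed by histamine. Cells that answer histamine but ignore potassium probably lack a useful L-type pathway. In that case, spend your coverslips on Ca²⁺ removal and add-back.

If potassium works, image fresh cells for two minutes in buffer and throughout ten minutes of light-protected 1 µM nifedipine, sampling every 5–10 seconds. Subtract each cell's mean pre-drug 340/380 ratio from its trace, and compare with vehicle.

Any convincing rise, even a brief one, disqualifies nifedipine, because no subtraction repairs changed stores. Try verapamil, with the same check. If nothing moves, apply histamine in the drug's continued presence and compare coverslip means with that day's controls. To credit L-type channels, you need both the shoulder and the potassium response to shrink.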